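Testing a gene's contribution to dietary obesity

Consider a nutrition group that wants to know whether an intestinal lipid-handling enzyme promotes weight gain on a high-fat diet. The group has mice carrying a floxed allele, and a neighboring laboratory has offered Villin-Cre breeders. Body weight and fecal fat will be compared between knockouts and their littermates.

The driver should be validated before the cohort is bred, because Villin-Cre lines are not interchangeable. Crypts that escape deletion may absorb enough fat to conceal an effect. For Lsd1, Tg(Vil1-cre)20Syr spares sizable patches and leaves mice looking well, whereas JAX 021504 deletes fully and impairs growth. That evidence covers one gene, and laboratories disagree, so test your own cross. PCR cannot prove completeness. Instead, stain all four intestinal segments from several knockouts for the enzyme, and require a near-zero fraction of positive crypts. If patches recur, replace the driver.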